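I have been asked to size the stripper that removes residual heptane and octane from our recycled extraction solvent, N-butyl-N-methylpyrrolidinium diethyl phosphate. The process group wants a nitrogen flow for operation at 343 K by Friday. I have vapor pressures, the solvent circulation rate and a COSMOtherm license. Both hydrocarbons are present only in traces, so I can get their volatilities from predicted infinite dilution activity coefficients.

Minimum gas flow scales inversely with γ∞, so my COSMO-RS level matters. BP-TZVPD-FINE can inflate alkane values about tenfold in diethyl phosphates, leaving my stripper badly short of nitrogen. I'll save it for alcohols, ketones and ethers, where it does best. For these hydrocarbons I'll use the cheapest level, BP-SVP-AM1, which usually lands closest, although low. BP-TZVP falls lower still. Since labs report mixed results, I'll check all three against measured alkane values for this anion, then see whether my design survives at least a twofold error.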